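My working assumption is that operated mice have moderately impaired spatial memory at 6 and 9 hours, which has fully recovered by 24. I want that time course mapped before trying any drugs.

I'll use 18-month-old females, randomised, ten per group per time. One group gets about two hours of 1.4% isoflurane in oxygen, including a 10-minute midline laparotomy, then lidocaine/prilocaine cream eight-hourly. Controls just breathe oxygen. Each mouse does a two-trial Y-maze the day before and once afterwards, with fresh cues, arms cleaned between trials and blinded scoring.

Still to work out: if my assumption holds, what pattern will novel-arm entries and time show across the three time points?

The main thing that could blur your pattern is that old mice may move less after a laparotomy, through soreness or sickness behaviour. That could noticeably reduce raw novel-arm entries even with intact memory. However, it should reduce entries into all arms, so novel-arm percentages remain informative unless mice barely explore during either trial. Isoflurane clears quickly and you are providing local analgesia, so I would expect some slowing rather than immobility by 6 hours. Total entries and distance will show which you have.

The previous day's exposure could also weaken the attraction of novelty, but it would have to push controls close to chance to hide a moderate deficit. That is unlikely with fresh cues and only one earlier session. Because each mouse is tested just once after surgery, accumulating practice cannot masquerade as recovery. Likewise, time of day may shift exploration between the three tests, but your time-matched controls account for that.

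If your assumption holds, operated mice should show a lower percentage of entries into, and time in, the novel arm than controls at both 6 and 9 hours, then match controls at 24 hours. As a rough illustration, controls might spend 45 to 50% of their arm time there throughout, with operated mice at 37 to 42% early on and back at 45 to 50% the next day, against a chance level of about 33%. Entry percentages should follow the same course, probably with a smaller gap, and nothing in your assumption requires 6 and 9 hours to differ. Provided both maze trials take place after recovery from anaesthesia, with the same interval between them at each time point, the design should map the course you describe.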